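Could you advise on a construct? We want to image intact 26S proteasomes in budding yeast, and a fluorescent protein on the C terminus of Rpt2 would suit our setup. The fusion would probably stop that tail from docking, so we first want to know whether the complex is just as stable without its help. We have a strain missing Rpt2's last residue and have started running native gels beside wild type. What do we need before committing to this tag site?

Most people would compare those two strains and approve the site if the bands matched. That could leave you imaging destabilized proteasomes. Your allele underestimates the tail's role, even under challenge with Nas6, which dissociates weakened complexes. Unlike Rpt3 and Rpt5, Rpt2 becomes detectably sensitive only with its complete HbYX motif gone.

Start by making that three-residue deletion. It is viable, and the 26S yield will be sufficient.

Next, extract it alongside wild type in buffer containing 1 mM ATP and 5 mM magnesium chloride, without ATPγS. Titrate Nas6 through 0, 0.1 and 1 µM, continuing to 10 µM if needed. Borrow an Rpt3 tail mutant as a positive control if you can. Immunoblot native gels for regulatory particle and core, and ask whether treatment depletes doubly capped species while releasing regulatory particle.

I expect a mild response, in which case you should move the tag to a subunit without a docking tail. The Rpt2 effect is known only qualitatively, and a fusion may behave differently from a deletion, so put your final tagged strain through the same titration.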